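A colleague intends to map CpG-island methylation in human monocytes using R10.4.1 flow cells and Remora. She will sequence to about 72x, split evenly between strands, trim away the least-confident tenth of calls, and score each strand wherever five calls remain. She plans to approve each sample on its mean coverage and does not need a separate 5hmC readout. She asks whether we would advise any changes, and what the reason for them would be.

She should count, in each genomic context, the sites that have five calls before filtering and fewer afterwards. The threshold should be fixed genome-wide, strands kept separate, and sites already below five reported apart. She should also flag survivors that lose more than the genome-wide share of calls, because in CpG-rich promoters these are called methylated less precisely.

The reason is that the filter removes island sites disproportionately while mean coverage still looks ample. That effect is established. Its size, around a tenth of island sites at her depth, rests on little evidence, and her own count will be a better guide.

Why confidence is low in islands is unknown. The lost sites might be ambiguous in most reads, or might begin with so few reads that modest filtering tips them under. We therefore cannot promise that deeper sequencing would restore them.

If few targets are lost or flagged, she should proceed and report the loss. If many are, she should use Rockfish despite its computing cost. It keeps every call, and its inability to separate 5mC from 5hmC does not hinder her project.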